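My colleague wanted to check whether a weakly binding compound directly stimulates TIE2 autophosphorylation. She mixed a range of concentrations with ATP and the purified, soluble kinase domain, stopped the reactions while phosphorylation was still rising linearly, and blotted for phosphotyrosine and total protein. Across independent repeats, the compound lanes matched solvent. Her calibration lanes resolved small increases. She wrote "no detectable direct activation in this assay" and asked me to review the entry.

The reactions contain purified kinase domain in solution, with no cells. All the enzyme is in one well-mixed pool with the same exposure to the compound, so its average phosphorylation is exactly the quantity she set out to measure.

I would hesitate over a flat TIE2 blot if it came from confluent endothelial cells given a weak angiopoietin. There, a small activated population at cell-cell contacts can be swamped by receptor from the rest of the cell, and one should image the phospho-to-total ratio at those contacts before accepting a negative. Her tubes have no contacts and no separate junctional population to recover.

The ordinary analysis therefore applies. She should subtract background, normalize each phosphotyrosine band to total kinase, and compare each concentration with solvent, using independent runs as replicates. She sampled before the reaction reached a plateau, and her calibration shows that a modest increase would have been visible. I would approve the entry once it lists the concentration range and detection limit. Her wording already confines the conclusion to the assay she performed.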